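A few misaligned bases can put a lake bacterium in the wrong genus. Its ribosomal sequence is lined up against references, and a family tree is built from that alignment. A second tree-building method may confirm the mistake, having received the same input. Agreement cannot vouch for anything that two analyses have in common.

**Exercise**

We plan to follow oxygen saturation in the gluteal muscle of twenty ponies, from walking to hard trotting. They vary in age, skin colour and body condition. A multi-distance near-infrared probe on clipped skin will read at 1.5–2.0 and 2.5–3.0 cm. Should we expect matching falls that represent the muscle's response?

**Solution**

The two pairs correspond to the tree methods, and the overlying tissue to their alignment. Thin pigment largely cancels in the slope calculation, but fat fills part of both sampled volumes. In human thighs it changes saturation less than muscle and probably blunts both falls. The ponies' pairs may therefore match while fatter animals wrongly appear to desaturate less.

Matching falls would not show that dilution is small, though in ponies the problem is only a suspicion. Measure fat thickness under every probe, and regress each pair's fall on it. Compare total hemoglobin between pairs too. If fat is diluting the signal, falls should shrink with thickness, and the longer pair should find more hemoglobin.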